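Read an autophagy assay too quickly and you'll count every new fluorescent spot as cellular recycling. You've blocked breakdown with a drug, so surely that's what is piling up. Yet long exposures can change the count even in cells that can't do autophagy, possibly because the drug upsets other processes.

Now take honey. You add catalase to destroy peroxide, bacteria grow sooner, and you call the difference peroxide activity. But catalase can also protect them from methylglyoxal, another ingredient. In both cases the tool reaches further than its label says.

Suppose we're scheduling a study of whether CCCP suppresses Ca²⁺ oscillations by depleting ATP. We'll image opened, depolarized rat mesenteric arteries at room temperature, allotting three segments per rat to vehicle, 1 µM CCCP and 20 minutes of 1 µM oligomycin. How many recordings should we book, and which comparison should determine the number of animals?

Before counting anything, notice that our conclusion hangs on one inhibitor meaning one thing. When it moves the outcome by two routes, more animals just make us surer of the wrong attribution. Our lost spikes are like those spots or that earlier growth, and oligomycin is the tool with the long reach. By blocking ATP synthase it can raise reactive oxygen species, or ROS, which suppress oscillations themselves. Both drugs could inhibit in every rat without ATP being the reason.

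Some labs see this and others don't, so book time to check. You need six segments per rat, giving each treatment with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Recording before and after makes twelve recordings. Reserve more tissue for total ROS and superoxide, and for ATP in case inhibition persists. Calculate inhibition as one minus after over before, and count animals as your replicates. Then use a pilot to choose enough rats to detect a difference in each drug's inhibition with and without the antioxidant.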